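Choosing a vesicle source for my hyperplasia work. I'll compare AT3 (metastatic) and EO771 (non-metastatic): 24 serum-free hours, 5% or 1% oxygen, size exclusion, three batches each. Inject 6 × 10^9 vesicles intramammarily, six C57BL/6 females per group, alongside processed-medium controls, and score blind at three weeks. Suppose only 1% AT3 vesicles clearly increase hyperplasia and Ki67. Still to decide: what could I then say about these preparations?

If this choice of source later proved mistaken despite clean controls, the place to look would be what was counted as a vesicle. Processed medium covers the medium, column and injection, but contains nothing released by cells. Serum-starved AT3 cells at 1% oxygen could shed debris or other particles that co-elute with vesicles and enter the count. To explain the result, this material would have to be enriched in that one condition, recur across batches and provoke epithelial growth lasting three weeks. Tumour lines generally tolerate a day of such treatment, and size exclusion removes most free protein, so this is not the likeliest explanation unless viability at harvest is poor. Even then, the preparation would be active, although the responsible component would be in doubt.

The other route to error lies in interpretation. AT3 and EO771 differ in origin, mutations and much else besides their assigned metastatic status. Those differences could easily account for the whole contrast, so one line of each kind cannot establish that metastatic cells generally make more active vesicles. That does not affect a choice among these four preparations, because a reproducible peculiarity of AT3 still makes it a useful source.

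The supported statement is that, at 6 × 10^9 particles and three weeks, vesicle preparations from AT3 cells at 1% oxygen increased mammary hyperplasia and Ki67 in C57BL/6 females, whereas the other three showed no clear increase. Provided direct comparisons between the groups bear it out, they are the most active per particle, with activity depending on both line and oxygen level. The others could still act at different doses or times, and the result says nothing yet about malignancy or the responsible cargo. AT3 at 1% oxygen would be the right source to take forward.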